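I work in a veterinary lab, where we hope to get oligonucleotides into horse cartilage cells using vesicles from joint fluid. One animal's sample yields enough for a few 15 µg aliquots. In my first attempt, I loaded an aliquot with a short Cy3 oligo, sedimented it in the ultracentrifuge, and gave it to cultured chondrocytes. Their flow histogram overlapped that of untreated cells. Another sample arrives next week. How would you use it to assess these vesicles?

Do not count that flat histogram against the vesicles yet. Sedimenting 15 µg after loading can leave next to no labelled material to give the cells. Next week, dose them with the unpurified reaction and let a matched control tell you how much comes from oligo alone.

Prepare two kinds of tube, each holding 1 nmol of Cy3 oligo in 20 µL of DMEM. One contains 15 µg of vesicles and the other contains none. Put both through three rounds of liquid nitrogen freezing, a 10-minute hold at −80 °C, thawing at 25 °C, and a 10-minute shake at 700 rpm.

Empty each tube straight into its own well of around 100,000 chondrocytes, with no spin or rinse in between. Use medium made with vesicle-depleted serum and finish at 250 µL. Input divided by volume is then 4 µM in either well. Matching the full input matters because only a minor share is likely to ride on vesicles. Reserve further wells for no treatment and for lipofection, which shows that you can detect uptake.

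Allow 4 hours, since doubling the time tends to add little. Then rinse and harvest the cells for cytometry. Your estimate is the signal with vesicles minus the signal without them, accompanied by the proportion of Cy3-positive cells. The benefit may be modest, so follow a marginal result with a dose series up to 50 µg if material permits. Extra fluorescence does not tell you that the oligo was inside vesicles or reached the cytosol.

Use another loaded aliquot to verify association on 4 µm aldehyde/sulfate latex beads, washed at low speed, with an oligo-only sample that should be nonfluorescent. Support for the spin effect is narrow and may not extend to equine material, but bead readings before and after your old spin will test it. Should chondrocytes take up naked oligo strongly, or should you need the exact loaded dose, pool more fluid, purify, and confirm recovery first.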